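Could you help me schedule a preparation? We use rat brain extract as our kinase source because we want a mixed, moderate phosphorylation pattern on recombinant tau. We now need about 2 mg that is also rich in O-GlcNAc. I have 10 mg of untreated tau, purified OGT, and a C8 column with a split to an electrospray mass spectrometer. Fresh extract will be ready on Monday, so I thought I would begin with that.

Most people would start with the extract, add OGT afterward, and purify once at the end. Unfortunately, even moderate phosphorylation leaves C8 unable to enrich the glycosylated molecules detectably, probably because the varied phosphoforms blur a small retention difference. Online mass detection cannot restore that separation. Even heavy phosphorylation improves sugar incorporation only about 1.4-fold, so postpone the extract.

On Monday, set up roughly 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C. After three days, heat at 75°C for 15 minutes, spin, and fractionate the supernatant finely on C8. Keep the fractions with the most sugar, counting 203 Da per GlcNAc. Dry and desalt the remainder, then repeat the reaction and separation. Expect to retain about a third of your protein overall.

Now treat the desalted pool with extract and Mg-ATP, including 10 µM PUGNAc to inhibit the extract's O-GlcNAcase. Keep all the tau during cleanup. Overall phosphorylation should change little, but sites beside the sugar may be less occupied, so run an unglycosylated control.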